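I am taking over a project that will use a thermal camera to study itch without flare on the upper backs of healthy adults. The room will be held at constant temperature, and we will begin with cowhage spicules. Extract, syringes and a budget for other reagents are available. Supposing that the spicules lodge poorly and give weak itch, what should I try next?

Drifting room temperature is the obvious concern with thermography, but ours will be controlled.

The tempting rescue is to keep the agent and deliver it more forcefully. Yet a new route can change which nerves respond, as well as how strongly.

On the forearm, replacing spicules with injected cowhage extract enlarges vasodilation from about 1 cm² to about 14 cm², probably by reaching deeper mechano-insensitive C-fibres. I suspect that the back would flare too, and I could mistake the resulting warmth for a correlate of stronger itch.

Cowhage stays nearly flare-free only on spicules, so moving to injection means changing the agent. I will try 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both avoid widespread flare on the forearm. For the back, I will first compare them with vehicle and histamine under laser Doppler, where a suitable agent should give itch with only local vasodilation.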